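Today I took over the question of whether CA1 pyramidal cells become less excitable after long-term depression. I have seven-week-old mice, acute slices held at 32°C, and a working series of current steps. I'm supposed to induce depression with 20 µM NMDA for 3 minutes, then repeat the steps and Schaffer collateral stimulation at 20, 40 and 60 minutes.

Every time point depends on the cell returning to rest. If I only wash the NMDA out, some cells may depolarize for good, probably because residual drug keeps their receptors conducting.

So the moment NMDA delivery ends, 100 µM APV must reach the chamber to block those receptors. I'll give it 5 minutes, then restore ordinary recording solution, keeping 1.3 mM Mg²⁺ and 1 mM ascorbate in everything. The synapses should still depress. I have no measured failure rate for plain washout, and I'll log whether each of my own cells repolarizes.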